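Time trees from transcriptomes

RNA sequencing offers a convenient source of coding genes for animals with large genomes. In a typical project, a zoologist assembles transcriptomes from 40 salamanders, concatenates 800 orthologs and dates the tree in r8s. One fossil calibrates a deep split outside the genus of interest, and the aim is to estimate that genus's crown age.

The largest uncertainty may lie in how the transcripts became a matrix. Dating converts relative branch lengths into time, and processing can change those lengths while preserving relationships. Resampling genes or sites leaves that processing untested.

Prepare both codon-aware and ordinary nucleotide alignments, and screen each at three thresholds of genes per animal, keeping the species that define the crown and calibration. Under one calibration, repeat branch-length estimation, smoothing cross-validation and bootstrap dating six times. Present the spread as a sensitivity range. Differences of tens of percent are plausible, although their typical size in transcriptomes is uncertain.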